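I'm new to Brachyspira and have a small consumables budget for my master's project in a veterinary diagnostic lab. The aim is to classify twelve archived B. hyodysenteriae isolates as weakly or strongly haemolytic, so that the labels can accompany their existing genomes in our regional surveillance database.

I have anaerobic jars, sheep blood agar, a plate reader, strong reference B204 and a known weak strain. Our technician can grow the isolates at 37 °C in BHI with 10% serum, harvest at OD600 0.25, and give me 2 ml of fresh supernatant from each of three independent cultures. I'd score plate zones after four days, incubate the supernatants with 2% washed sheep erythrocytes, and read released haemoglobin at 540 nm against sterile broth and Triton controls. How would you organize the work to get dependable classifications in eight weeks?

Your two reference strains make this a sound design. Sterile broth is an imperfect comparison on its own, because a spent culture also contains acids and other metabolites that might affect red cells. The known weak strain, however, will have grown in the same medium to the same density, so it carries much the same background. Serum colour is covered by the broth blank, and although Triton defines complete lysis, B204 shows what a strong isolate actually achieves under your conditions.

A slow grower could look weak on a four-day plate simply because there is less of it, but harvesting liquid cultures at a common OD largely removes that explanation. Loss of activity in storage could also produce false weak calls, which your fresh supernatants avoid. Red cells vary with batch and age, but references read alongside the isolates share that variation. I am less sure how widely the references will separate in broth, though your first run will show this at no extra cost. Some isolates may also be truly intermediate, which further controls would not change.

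The database will treat each label as a property of the isolate, so would it hold at a different harvest point? Three cultures at OD600 0.25 repeat the same early snapshot. You might expect agar to cover that gap, and it is only through experiment that the exception was found. An isolate can look weak both on plates and in thin cultures, yet match the strong reference when denser. Evidence on how often this happens is thin.

Allow two weeks for revival and practice, then run your three rounds in weeks three to five, expressing lysis as a percentage of the range from broth to Triton. In weeks six and seven, retest every apparently weak or intermediate isolate from three cultures at about OD600 0.55, with both references harvested to match. In week eight, enter as weak only those clearly below B204 at both densities. Record any that catch up as strong but density dependent, and leave those lacking a denser result unresolved.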